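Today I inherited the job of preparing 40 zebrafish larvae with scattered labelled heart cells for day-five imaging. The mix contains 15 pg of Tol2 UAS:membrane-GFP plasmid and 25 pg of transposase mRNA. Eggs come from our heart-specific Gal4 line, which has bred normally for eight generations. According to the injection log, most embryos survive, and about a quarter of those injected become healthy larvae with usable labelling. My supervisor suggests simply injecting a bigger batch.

Is there any reason a bigger batch would fail? It would if I were expressing Gal4-VPR everywhere from a Tol2 plasmid. With transposase, 15 pg of that driver leaves almost nothing alive by day five, and the remedy is to use QF-VPR or restrict expression.

My plasmid, however, carries only a reporter. The Gal4 comes from an established line, is confined to the heart and has been tolerated for generations. The log also shows good survival with this very mix. Nothing here produces sustained, body-wide Gal4, so I have no reason to replace the driver, and my supervisor's suggestion is right.

The number to inject is the number needed divided by the usable fraction. Dividing 40 by 0.25 gives 160 embryos, and I will inject 200 to allow for a poor clutch. I will set up several pairs, keep some uninjected siblings as usual and clear out dead embryos daily. On day five I will choose normally developed larvae with well-separated green heart cells and image them.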